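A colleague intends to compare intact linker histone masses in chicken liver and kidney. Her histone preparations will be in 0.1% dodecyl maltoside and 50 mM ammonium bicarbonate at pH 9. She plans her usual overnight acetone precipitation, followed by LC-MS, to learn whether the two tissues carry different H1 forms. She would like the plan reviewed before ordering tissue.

The detail that stands out is detergent at pH 9 going into acetone. Calf thymus histones treated that way end up with H1 undetectable and satellite peaks 98 Da above the expected masses. The basis for this is narrow and unquantified, and it may or may not carry over to chicken, but either effect would undermine her comparison.

She should halve one H1-containing preparation and give one half her usual treatment. The other gets trichloroacetic acid (TCA): 33 µL of 100% (w/v), dropwise, per 100 µL, then 30 minutes on ice and 10 minutes at 10,000 g and 4°C. That pellet needs two 500 µL ice-cold acetone rinses (16,000 g, 5 minutes, 4°C) and air-drying. She should compare input, pellets and supernatants by gel, and both pellets by intact mass.

TCA keeps H1 but overrepresents it, so linker-to-core ratios will not reflect the tissues. Trouble in both halves calls for examining common reagents and handling. She can keep acetone if it shows H1 without satellites, and should switch to TCA if it alone fails.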